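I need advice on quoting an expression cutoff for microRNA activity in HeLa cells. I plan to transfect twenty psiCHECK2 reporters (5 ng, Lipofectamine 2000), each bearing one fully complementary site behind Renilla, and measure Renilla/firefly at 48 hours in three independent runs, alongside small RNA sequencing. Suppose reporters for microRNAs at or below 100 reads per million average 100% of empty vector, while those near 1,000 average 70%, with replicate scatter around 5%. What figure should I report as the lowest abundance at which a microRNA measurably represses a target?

A fall to 70% is about six times the replicate scatter, so repression near 1,000 reads per million is convincing. At or below 100, there is no detectable average effect. With three runs and 5% scatter, an individual reporter would need roughly 10 to 15% repression to register reliably.

One concern is that an artificial, fully complementary site might miss activity that a natural site would reveal, inflating the cutoff. The mechanism points the other way. Full pairing allows Argonaute 2 to cleave the transcript and move on to another, whereas a single seed site depends on continued occupancy and usually gives modest repression. To shift the cutoff tenfold, seed sites would have to be substantially more sensitive than cleavable ones, which is unlikely. Transcripts with several cooperating sites may be exceptions, but a typical single natural site should need at least as much microRNA.

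Reporter transcripts could also outnumber a scarce microRNA and mask its activity. The low 5 ng dose and catalytic cleavage both limit this effect, so it is unlikely to overturn the result, although the dose should accompany the quoted figure.

Finally, read counts are imperfect measures of active microRNA. Ligation bias and differences in Argonaute loading can displace individual microRNAs severalfold or more. This blurs the boundary and makes it a guide for the population, without erasing the difference between the groups.

The figure to report is about 1,000 reads per million as the lowest abundance with demonstrated repression, with the onset lying between 100 and 1,000. Suitable wording would be: "In HeLa cells, single perfect-site reporters (5 ng, 48 hours) showed no average repression at or below 100 reads per million and about 30% repression near 1,000." A sharper cutoff would require reporters for microRNAs within that interval.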